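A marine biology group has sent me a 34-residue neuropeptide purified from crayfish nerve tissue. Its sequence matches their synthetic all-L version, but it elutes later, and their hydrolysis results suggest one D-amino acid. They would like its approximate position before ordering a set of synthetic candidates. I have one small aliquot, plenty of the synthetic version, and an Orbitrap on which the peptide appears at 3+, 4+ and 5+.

Compare precursor charges on a known central epimer before touching the aliquot. I am drawn to 3+ because its protons are less mobile, but a low charge can yield perfect coverage and no positional clue. The evidence favouring 4+ comes from one lipidated peptide, so this sequence needs its own check.

I will order one central epimer and run it against all-L at each charge by higher-energy collisional dissociation, starting at 20% normalised energy. Whichever charge correctly marks the known site gets the crayfish sample.

For each material I need about twenty spectra, with b and y ions matched within 10 ppm and fragment charges kept separate. I will divide by total matched intensity, subtract the all-L means, and t-test the doubly charged y ions. Independent reference runs should differ by nearly zero. The strongest significant gain, at y(n), points to residue 34 − n or 33 − n, so I will suggest candidates across about three residues there. If nothing rises, a D-residue remains possible, particularly near either end.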